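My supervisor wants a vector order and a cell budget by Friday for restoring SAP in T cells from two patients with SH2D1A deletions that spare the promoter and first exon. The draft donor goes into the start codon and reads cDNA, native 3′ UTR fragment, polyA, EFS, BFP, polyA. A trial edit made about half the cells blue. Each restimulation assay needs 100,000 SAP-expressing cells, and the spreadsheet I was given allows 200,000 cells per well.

That spreadsheet assumes blue means SAP, and nobody has measured SAP. With a separately driven reporter behind the cDNA, this locus can give abundant fluorescence and essentially no protein. Neither the UTR fragment nor the polyA guarantees protection. Suppression of the native promoter is the likely explanation, though it is unproven and the evidence is slim.

So the order should be for SAP cDNA minus its stop, P2A, BFP, WPRE and polyA, without EFS. I will use roughly 850 bp arms and keep the genome under about 4.7 kb. One transcript should give normal SAP levels and a reporter that follows them.

Before scaling up, I will pilot both donors in patient cells, where no residual SAP can hide a failure, alongside healthy, unedited and donor-only controls. Intracellular staining should show healthy intensity, and the background-corrected SAP-positive fraction divided by the blue fraction should approach one.

My budget per well is 100,000 divided by the measured SAP-positive fraction. For the draft donor, that denominator could be nearly zero, and no amount of plating would compensate.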